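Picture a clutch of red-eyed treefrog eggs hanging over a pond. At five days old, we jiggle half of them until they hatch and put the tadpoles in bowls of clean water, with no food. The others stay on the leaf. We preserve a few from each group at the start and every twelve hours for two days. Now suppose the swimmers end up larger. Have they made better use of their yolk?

Before you answer, turn them over. We know that we didn't feed them, but we don't know that they didn't eat. A bowl can hold microbes, biofilm and specks of debris, all beyond the reach of a sibling inside an egg. Two days can be enough for an unfed tadpole to fill its gut and make feces while that sibling is still bulging with yolk.

So put both groups under the dissecting scope, belly up, and take photographs. If you can't see in, open them. Ask three separate questions of every animal. How much yolk remains? Is anything foreign in the gut? Are there feces in the vent tube?

Now line up your answers by age. If the swimmers were ahead before anything foreign appeared, use those early samples to calculate dry tissue gained over dry yolk lost, leaving out gut contents. If they pulled ahead only afterward, say that they grew more in water, and offer both yolk use and feeding as explanations.

Mind you, the evidence comes from a different frog, and it doesn't show that swallowing caused the extra growth. That is why you look at your own animals.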